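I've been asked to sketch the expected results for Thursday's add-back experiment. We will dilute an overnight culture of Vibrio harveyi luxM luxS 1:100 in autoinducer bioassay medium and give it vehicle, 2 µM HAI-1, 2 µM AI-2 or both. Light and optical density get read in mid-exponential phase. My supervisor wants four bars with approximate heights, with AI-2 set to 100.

A quick sketch would put HAI-1 near 50, probably hundreds of times too high. Empty receptors keep phosphorylating the shared relay, so one signal can leave LuxR too low for much light.

What will actually be in those wells? CqsA is intact, but CAI-1 builds up mainly around stationary phase. My HAI-1 wells should therefore resemble a luxS cqsA mutant, which is dark. Bright overnight responses may include CAI-1, so I can't borrow them.

I'll use a log axis, with AI-2 at 100, HAI-1 near 0.1, vehicle at or below that, and the mixture at or above 100. I'll also request 0.1 µM of each signal, separately and together, because HAI-1 can roughly double the light from low-dose AI-2. That would show our D-HAI-1 works. With R as blank-corrected light over optical density, synergy means R(both) > R(HAI-1) + R(AI-2) − R(vehicle).

Results differ between labs, and the CAI-1 explanation is unproven. I'll mark the heights as provisional and check them by reading a pilot plate early and again at 15 hours.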